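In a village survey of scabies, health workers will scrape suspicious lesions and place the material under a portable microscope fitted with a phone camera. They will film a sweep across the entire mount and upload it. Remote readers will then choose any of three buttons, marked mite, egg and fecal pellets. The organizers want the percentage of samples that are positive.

Add one button for mite fragments (legs, mouthpart pieces, body pieces) and another for shell fragments (split shells, halves, slivers, scraps), each with example pictures. Have slivers and scraps read twice.

The reason is that blades cut mites and larvae break shells before filming begins. Among n samples, suppose a show a traditional finding and b show only fragments. Three buttons yield a/n, whereas five yield (a + b)/n. Report both. The share of positives otherwise lost, b/(a + b), might approach a third, but that figure is uncertain, so measure your own.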